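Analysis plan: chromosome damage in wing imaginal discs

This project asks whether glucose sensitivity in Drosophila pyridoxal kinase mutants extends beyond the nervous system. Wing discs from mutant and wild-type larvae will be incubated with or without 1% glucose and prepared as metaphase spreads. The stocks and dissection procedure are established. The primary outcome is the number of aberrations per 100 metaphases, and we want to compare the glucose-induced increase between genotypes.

The customary design gives every group the same colchicine treatment and assumes the same arrest, but that assumption fails in brains of this mutant. With 1% glucose, well over a third of their mitotic cells keep spindles, which may reduce the scorable metaphases. Tyrosine lowers that share by around half. Because this is known only for brains carrying one allele, we will check discs before adopting it.

1. We will incubate all four groups in 2 mL of 0.7% NaCl with 10% fetal bovine serum for four hours at 25°C, adding colchicine to 10 µM at 2.5 hours. We will immunostain for tubulin, note anaphases and divide spindle-bearing mitotic cells by all mitotic cells.

2. If spindles disappear in every group, we will retain the standard medium. If they persist, we will repeat the check with 1.7 mM tyrosine present from the outset, dissolving it in warm saline and cooling before serum is added.

3. If tyrosine reduces persistence, all four groups will receive it in the main experiment. Remaining spindles will be reported either way. We will not assume that more colchicine or a longer exposure works, since neither has been tested.

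4. Pyridoxal phosphate at 1 mM will serve solely as a rescue control. Using it to improve arrest could erase the outcome, because it suppresses breakage in brains.

5. Following hypotonic treatment and fixation, we will seek 800 metaphases from at least eight larvae per group. We will calculate 100 × aberrations / metaphases per larva and compare the glucose effect between genotypes. Should shattered chromosomes defeat counting, every group will be reported as the percentage of cells with aberrations.

6. If tyrosine is adopted, we will also score glucose-treated mutant discs without it. Its apparent lack of effect on breakage rests on little evidence and needs confirming in this tissue.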